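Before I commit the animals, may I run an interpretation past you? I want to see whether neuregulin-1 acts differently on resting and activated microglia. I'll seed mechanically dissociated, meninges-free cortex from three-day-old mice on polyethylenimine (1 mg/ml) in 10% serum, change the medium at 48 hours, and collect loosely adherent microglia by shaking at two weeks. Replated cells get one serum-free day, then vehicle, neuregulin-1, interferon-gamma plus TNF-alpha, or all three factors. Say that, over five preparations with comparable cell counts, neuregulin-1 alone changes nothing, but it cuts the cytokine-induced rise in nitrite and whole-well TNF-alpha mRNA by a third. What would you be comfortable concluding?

My first thought is whether these are really microglial responses, since astrocytes can also make nitric oxide. But astrocytes stay firmly attached to polyethylenimine, and shaking off the loose cells typically gives roughly 95% microglia or better. A few stray astrocytes would need to be implausibly active to account for a third of both signals, especially TNF-alpha mRNA, which microglia make abundantly. Comparable counts argue against cell loss, and two readouts agree across five preparations.

I'd be comfortable concluding that neuregulin-1 dampens cytokine-induced nitric oxide production and TNF-alpha expression by about a third in cultured neonatal microglia, with no detectable effect on either in unstimulated cells.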